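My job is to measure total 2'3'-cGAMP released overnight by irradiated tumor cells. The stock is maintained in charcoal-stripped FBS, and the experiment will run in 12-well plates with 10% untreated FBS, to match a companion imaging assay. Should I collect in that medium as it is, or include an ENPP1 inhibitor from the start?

Seeing a processed serum makes me ask whether the enzyme I'd be blocking is there at all. Preparations can lose functions that nobody set out to remove. Stripped FBS can lack cGAMP-hydrolyzing activity, for no established reason, and most cGAMP then lasts overnight unprotected, provided the cells have no active ENPP1.

For that to help me, though, the serum in the assay wells must have been stripped, and mine is untreated. Its soluble ENPP1 will destroy cGAMP as it emerges, making release look too small. I'm not measuring cellular degradation, so blocking that too costs me nothing. I'll take the usual course and keep inhibitor in every well, irradiated and control, throughout the collection.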